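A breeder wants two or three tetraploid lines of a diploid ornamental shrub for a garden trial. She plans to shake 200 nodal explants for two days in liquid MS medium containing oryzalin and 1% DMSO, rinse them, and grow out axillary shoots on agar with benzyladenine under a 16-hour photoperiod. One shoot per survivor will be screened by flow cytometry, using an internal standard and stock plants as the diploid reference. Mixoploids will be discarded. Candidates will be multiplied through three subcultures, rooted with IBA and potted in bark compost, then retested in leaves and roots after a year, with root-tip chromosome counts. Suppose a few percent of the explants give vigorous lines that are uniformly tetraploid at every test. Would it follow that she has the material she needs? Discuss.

The question I keep returning to is whether a line could pass all these tests and still be something other than a stable tetraploid. Oryzalin acts on dividing cells in a layered meristem, so it can double one layer and leave another diploid. Root counts alone could miss that, because adventitious roots usually arise from inner tissue. Leaves, however, contain descendants of all the layers, so a diploid layer should contribute a diploid peak in flow cytometry. A tiny sector might escape the first screen, but it is unlikely to remain both hidden and important through three subcultures and a year of growth.

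Could a diploid be mistaken for a tetraploid? Nuclei that have replicated their DNA can produce a peak at the doubled position, but the diploid peak would normally remain. The internal standard and stock plants fix where that peak belongs, and chromosome counts confirm the result by a method that does not depend on staining intensity.

I also wonder whether the lines would be independent and numerous enough. Taking one shoot per surviving explant means each represents a separate doubling event. A few percent of 200 is roughly four to ten lines, against a need for two or three, and they will already have been multiplied and rooted. Lingering effects of oryzalin or benzyladenine should have largely faded after a year in compost. Culture-induced variation is possible, but axillary shoots carry a low risk, and she is not trying to attribute every trait to ploidy. Whether the plants flower attractively or survive winters well is what the garden trial is meant to discover.

On the stated outcome, I am confident that she would have the material she needs. The remaining risk of concealed diploid tissue is small, given repeated testing of different organs over time. I would go ahead as planned and take two or three of the vigorous, confirmed lines into the trial.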